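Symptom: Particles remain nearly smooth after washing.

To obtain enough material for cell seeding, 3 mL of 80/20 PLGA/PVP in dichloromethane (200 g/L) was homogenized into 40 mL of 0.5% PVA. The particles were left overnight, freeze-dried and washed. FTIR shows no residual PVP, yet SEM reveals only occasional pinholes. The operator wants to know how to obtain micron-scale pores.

Smooth particles like these arise when the bath receives too much oil, possibly because slowly hardening droplets lose their PVP before it can shape pores. A clean FTIR spectrum cannot tell you when the PVP left. Here the oil-to-water ratio is 7.5% v/v, and pores are already small or missing at 3%.

To correct this, use 0.8 mL of oil per 40 mL, giving 2%. Make several batches if you need more material. The useful range extends only to about 2.5%, or 1 mL.

Avoid cutting back so far that all the dichloromethane can dissolve. The bath saturates at approximately 1–1.5%, which lies below the useful range, and 0.4 mL would give submicron pores. Alkaline etching is not a dependable repair for a wrong ratio.

Confirm the correction by preparing otherwise identical batches with 0.6, 0.8, 1.0 and 1.2 mL and imaging several particles from each. This matters because the range is only thinly established and may move with polymer grade or processing. Only then, if you need wider pores, add more PVP while staying at 2%.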